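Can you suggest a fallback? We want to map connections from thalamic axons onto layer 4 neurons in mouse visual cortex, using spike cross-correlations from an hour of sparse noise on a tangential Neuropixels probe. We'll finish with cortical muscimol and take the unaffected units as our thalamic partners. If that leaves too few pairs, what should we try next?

Before adding mice, reconsider the word "unaffected". You are suppressing one part of a coupled system and relying on the other to stay put, yet coupling lets a disturbance travel. Plant biologists who repeatedly remove peroxide from buds with iodide find that the petals' superoxide signal changes too, for unknown reasons.

If your thalamic partners slow down along with cortex, you'll file them as local cells, and their connections will appear to be intracortical. The missing pairs may already be in your data.

Cortical muscimol can in fact reduce thalamic axon firing by around 80%, although the mechanism is untested. This isn't consistent across labs, so check your own sessions. Find stretches where cortical neurons are nearly silent, and pick out units that still fire, even at a fifth of their former rate. Exclude any whose waveforms changed. Average the others across channels, and keep those with a second peak lasting over 1 ms and extending beyond 10 channels. Rerun the correlations on their pre-drug spikes. In later sessions, finish with tetrodotoxin in the visual thalamus (100 nL, 100 µM), which should extinguish the residual firing of true axons.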